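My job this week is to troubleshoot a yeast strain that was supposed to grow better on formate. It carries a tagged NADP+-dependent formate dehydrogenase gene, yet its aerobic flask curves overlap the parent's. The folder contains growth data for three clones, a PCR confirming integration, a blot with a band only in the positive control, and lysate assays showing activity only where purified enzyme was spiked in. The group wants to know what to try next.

I need to decide whether these flat results could conceal a benefit. That can happen when a working NADPH enzyme raises reactive oxygen species on top of the respiratory stress from formate, so that damage and gain cancel. It requires the enzyme to be making NADPH, though. These clones have neither detectable protein nor activity, and the positive controls show that both assays work. They grow like the parent because they lack the intended function, and an antioxidant would have no benefit to uncover.

This is routine expression troubleshooting. I will sequence the integrated cassette, checking the promoter, start codon and reading frame, and then measure its transcript. If the transcript is missing, I will try a promoter known to work in this medium. If it is present, I will look at codon usage and protein stability. Once I have active clones, I will repeat the normal growth comparison.

Only if those also fail to improve would I compare both strains with and without antioxidant protection. Labs see different oxidative responses to extra NADPH, so I would have to measure ours.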